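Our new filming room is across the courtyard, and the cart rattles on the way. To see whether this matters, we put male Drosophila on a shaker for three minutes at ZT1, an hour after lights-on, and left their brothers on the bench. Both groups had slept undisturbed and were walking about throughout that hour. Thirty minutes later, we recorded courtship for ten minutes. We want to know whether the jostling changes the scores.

Shaking becomes hard to interpret when it lasts for hours and removes sleep as well as stressing the flies. Attributing that effect to sleep loss requires a control given the same total shaking over a shorter window with the same end time. These males had a full night's rest and were already awake, so the ordinary two-group comparison is sufficient.

1. **Hide the group labels before scoring.** This keeps expectations from influencing borderline calls.
2. **Calculate each male's fraction of time spent courting.** Use the same scoring rules throughout so that the values are comparable.
3. **Estimate the difference between groups, with a confidence interval.** Account for shared vials or recording days, since flies handled together can resemble one another.
4. **Check walking in the videos.** A general slowdown would change how you describe a drop in courtship.
5. **Report the difference as an effect of brief jostling.** If it is large enough to matter, try a longer settling period after transport.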